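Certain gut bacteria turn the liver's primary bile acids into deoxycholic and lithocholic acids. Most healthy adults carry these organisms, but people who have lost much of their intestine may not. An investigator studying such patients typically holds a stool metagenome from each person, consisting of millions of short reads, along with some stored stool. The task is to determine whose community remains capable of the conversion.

The bai operon encodes this pathway, but its genes are unequal as evidence. Five of them, baiA, baiB, baiCD, baiF and baiH, can be found together in short bowel samples containing hardly any secondary bile acids. The likely source is related enzymes in bacteria that lack the pathway. Summed counts, majority votes and baiCD alone can therefore greatly overstate capacity. The decision should rest on baiE, with baiG and baiI as corroboration. Neither supporting gene is obligatory: Eubacterium sp. c-25, for example, makes deoxycholic acid without a baiG ortholog.

Begin with a database covering all eight proteins, drawn from Clostridium scindens, the uncultured Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and strain c-25, with homologs as decoys. Breadth is essential because the Oscillospiraceae can contribute most of the baiE in the human gut. A permissive cutoff is a poor replacement, since distant baiE-like genes exist outside complete operons.

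Next, align the reads, initially requiring 80% identity over 30 residues and two independent fragments per gene. Tabulate genes by sample before combining them, and discount those that persist without the rest of the operon.

A sample is positive when it contains baiE with baiG or baiI. Confirm that the five widespread genes accompany them. A sample lacking baiE, baiG and baiI is negative, however plentiful the others are. Anything else is uncertain and calls for inspection of the alignments, with baiE deciding where a binary result is required.

Then weigh each negative against depth:

Expected fragments ≈ read pairs × carrier abundance × gene length / genome length.

Ten million pairs yield only 1.4 fragments of a 500 bp gene from a 3.5 Mb genome at 0.1% abundance.

Finally, assay fecal bile acids in a subset, because these markers and cutoffs rest on limited evidence. Expect substantial deoxycholic and lithocholic acids in positives and mainly primary acids in negatives. Unconjugated primary acids demonstrate only bile salt hydrolase activity.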